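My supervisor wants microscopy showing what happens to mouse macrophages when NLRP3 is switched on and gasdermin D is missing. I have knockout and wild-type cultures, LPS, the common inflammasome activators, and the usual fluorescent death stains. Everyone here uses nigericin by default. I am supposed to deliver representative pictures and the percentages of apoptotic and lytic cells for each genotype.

Since I am scoring shape, I should trigger the primed cells with 5 mM ATP. Nigericin can leave knockouts looking necrotic while apoptotic caspases are working, probably through osmotic swelling, so I would undercount apoptosis. Results vary between labs, so I will first try both.

Caspase-3/7 staining alone cannot decide, because pyroptotic cells light up too. I will film each cell and subtract reporter onset from propidium iodide onset. Shrinkage and fragmentation with a lag clearly above the wild-type range means apoptosis. Swelling with simultaneous signals means lysis, and mismatches stay ambiguous.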